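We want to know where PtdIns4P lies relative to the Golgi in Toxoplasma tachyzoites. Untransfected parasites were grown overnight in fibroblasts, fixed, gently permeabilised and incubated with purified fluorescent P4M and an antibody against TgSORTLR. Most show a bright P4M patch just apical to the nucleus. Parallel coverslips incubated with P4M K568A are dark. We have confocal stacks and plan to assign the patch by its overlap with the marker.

Start from how the image forms. Signal at each position depends on the accessible lipid there, the probe bound to it and the background. Reading that signal as a native location requires that labelling has not rearranged the membranes.

This requirement can fail when living parasites express abundant P4M. The probe binds tightly, probably withholding PtdIns4P from granule maturation, and vesicles carrying dense granule cargo accumulate into a bright spot resembling the Golgi. Building that cluster takes hours of membrane traffic in the probe's presence.

Here the parasites were untransfected and first met P4M after fixation. Traffic had already stopped, so the probe could not have built a cluster. Ordinary colocalisation therefore answers the question.

Subtract background, check channel alignment and bleed-through, and outline each parasite. Calculate the Pearson coefficient between P4M and TgSORTLR within each outline, then summarise by vacuole and replicate. The dark K568A coverslips support lipid-dependent staining. If the patch consistently follows TgSORTLR, report trans-Golgi PtdIns4P, bearing in mind that staining detects only lipid that remains preserved and accessible.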